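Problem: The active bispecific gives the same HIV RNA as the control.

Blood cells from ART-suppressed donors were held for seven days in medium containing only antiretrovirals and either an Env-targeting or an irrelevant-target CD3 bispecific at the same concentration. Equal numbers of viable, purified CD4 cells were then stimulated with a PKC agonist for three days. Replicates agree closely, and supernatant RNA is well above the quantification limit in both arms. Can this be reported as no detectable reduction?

Yes. A null result needs extra care when cells receive a stimulating agent during the first week. A PKC agonist given then can itself lower the response to later stimulation and hide a bispecific's effect, so each donor needs vehicle and agonist-only pretreatments. Here, the cells first met the agonist at the readout. There was no agonist pretreatment to blunt their response, and the ordinary comparison is the right one.

For each donor, take the median RNA of the active replicates, T, and of the control replicates, C. Calculate the percentage reduction as 100 × (1 − T/C), and compare the replicates with a rank test. The control values are high enough that a drop could have been measured.

Report every donor with an estimate of uncertainty, and state that the bispecific did not detectably reduce inducible RNA under these conditions. Keep the conclusion to those conditions, because unstimulated, latently infected cells display little or no Env for the bispecific to recognize.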